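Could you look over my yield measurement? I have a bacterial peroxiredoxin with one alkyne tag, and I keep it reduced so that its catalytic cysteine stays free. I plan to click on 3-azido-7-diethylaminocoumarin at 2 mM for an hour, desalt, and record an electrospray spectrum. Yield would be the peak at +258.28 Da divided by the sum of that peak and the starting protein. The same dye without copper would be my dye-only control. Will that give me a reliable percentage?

Your two peaks may not account for all the protein. Millimolar azidocoumarin modifies a reduced bacterial peroxiredoxin within an hour, with no copper or alkyne involved. The products are assigned as a dye adduct lacking N₂ and as protein that has lost sulfur. Neither appears at +258.28 Da, so your ratio would omit both.

Start by incubating reduced, untagged protein with 2 mM azide and no copper, next to a solvent-only tube. Use the buffer, lighting and total time planned for labeling. Desalt, then deconvolute over a range reaching below the starting mass. Look at +230.27 Da and −32.06 Da, keeping the latter separate from dehydroalanine at −34.08 Da. In the click reaction itself, check these offsets from both the starting and the clicked protein.

For the dye-only control, use the corresponding aminocoumarin, which has no azide.

Should extra peaks appear, reversible thiol blocking and dark handling are worth trying, followed by the same test. Use your two-peak formula once the copper-free tube shows nothing beyond what the solvent tube shows.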